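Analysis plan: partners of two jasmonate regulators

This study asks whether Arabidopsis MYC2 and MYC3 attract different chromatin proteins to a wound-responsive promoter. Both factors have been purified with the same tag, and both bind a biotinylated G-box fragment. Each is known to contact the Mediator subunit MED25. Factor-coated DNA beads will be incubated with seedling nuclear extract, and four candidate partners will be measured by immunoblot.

Candidate comparisons will begin only after each factor's input has been calibrated on MED25 recovery. Equal or saturating loads could reverse the ranking, because extra factor sometimes lowers coactivator capture, even below DNA capacity and after unbound protein is discarded. Whether plant factors do this is uncertain, so we will measure it.

Calibration will use the entire procedure, with final DNA, extract, volume, incubation and wash settings. Each factor will be tested at zero and at seven doublings ending at 4 µg. We will quantify MED25, a second established coactivator, the shared tag and a loading control that binds the beads independently. The working input will be the smallest giving near-maximal background-subtracted MED25, provided the second coactivator is also well recovered. A maximum at either boundary will trigger a wider series. Inputs differing several-fold are acceptable.

Three independent pulldowns will then compare the factors side by side. Outcomes will be absolute recovery and (candidate − no-factor signal) / tag retained after washing. Neither measures affinity. Differences will require checks at flanking inputs and by seedling chromatin immunoprecipitation.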